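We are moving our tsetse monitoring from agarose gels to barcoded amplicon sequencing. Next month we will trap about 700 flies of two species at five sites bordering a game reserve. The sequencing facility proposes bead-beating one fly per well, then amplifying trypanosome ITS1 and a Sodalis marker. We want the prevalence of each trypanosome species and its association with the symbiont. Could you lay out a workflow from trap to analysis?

Reads from a digested trypanosome look the same as reads from an established infection. Meal-derived DNA reportedly survives up to eight days in the abdomen, against 24 hours in the head, so the change that matters most is to sequence only the head with its proboscis.

Residue alone makes roughly q × w / f of flies positive, where q is the small fraction of meals containing parasites, w is the detection window and f is the feeding interval. With 3% of meals infected and a feed every three days, that is up to 8% of abdomens but 1% of heads. Even flies that look hungry can carry residue.

The head contains foregut and salivary ducts, and yields Sodalis, T. vivax, T. congolense and T. brucei. The last can reach several percent, although dissection usually finds gland infections in under 1%.

1. Collect into 95% ethanol, record sex and species, and score wing fray for age.
2. Cut off each head and proboscis with a new blade, and keep the body separately.
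3. Freeze the tube in liquid nitrogen, crush the tissue, column-purify and elute in about 60 µL.
4. Amplify ITS1 and the chromosomal Sodalis haemolysin gene, carrying blanks through sequencing. Confirm species from the reads.
5. Verify negative extracts with a tsetse PCR, and use qPCR to look for low-density Sodalis.
6. Run a separate logistic regression for each trypanosome on Sodalis status, sex, age and a combined site-and-fly-species factor. Include interactions only if positives are plentiful.

The clearance times are preliminary, and sequencing may detect residue for longer, so compare heads and abdomens in a subset. Abdomen-only positives could be residue or immature infections. Present head positivity as a proxy that can reflect a very recent meal, misses midgut-only infections and does not prove transmissibility. Its sensitivity against dissection is unknown, so dissect if establishment or maturity matters.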